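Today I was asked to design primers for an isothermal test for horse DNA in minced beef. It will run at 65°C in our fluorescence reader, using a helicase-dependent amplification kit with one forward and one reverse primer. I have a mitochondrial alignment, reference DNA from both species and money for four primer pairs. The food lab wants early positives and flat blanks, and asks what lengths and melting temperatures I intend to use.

The usual approach is to choose primers whose calculated Tm suits the reaction temperature, and its flaw is that a two-strand calculation can underrate a segment that folds back onto its own strand. That probably explains why, in LAMP at 65°C, cutting both F1c and B1c from their 5′ ends to about 12-17 nt often gives a faster or cleaner assay. With those inner primers, I would screen a series of shortened stems.

This kit, though, uses a helicase and two ordinary primers. Neither has a stem-forming tail. Each must bind a separate template molecule, which is just what the two-strand calculation describes. Cutting them to a Tm near 45°C would simply weaken priming at 65°C.

I will therefore follow the kit's recommended primer length, Tm and amplicon size. I will pick four pairs at sites that distinguish horse from cattle, check for hairpins and dimers, and compare them on replicate horse DNA, beef DNA and water. The fastest clean pair will go on to a dilution series in beef extract.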